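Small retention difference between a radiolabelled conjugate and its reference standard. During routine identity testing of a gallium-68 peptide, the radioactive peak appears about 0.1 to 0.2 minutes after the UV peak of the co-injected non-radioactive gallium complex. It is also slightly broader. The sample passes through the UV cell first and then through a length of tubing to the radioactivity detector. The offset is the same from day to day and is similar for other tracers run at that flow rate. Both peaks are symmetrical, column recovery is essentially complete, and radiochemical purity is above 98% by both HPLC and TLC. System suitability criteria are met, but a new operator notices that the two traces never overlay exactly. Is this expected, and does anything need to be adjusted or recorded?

Yes, this is expected, and nothing in the method needs adjusting. The sample reaches the radioactivity detector after the UV cell, so its peak appears later by the time taken to travel between them. At 1 mL/min, for example, 0.1 to 0.2 minutes corresponds to 100 to 200 µL, which is an ordinary volume for the tubing and cells. A constant offset shared by different tracers shows that it belongs to the instrument.

The slight broadening is normal too. The radioactivity detector views a larger volume to collect enough counts, and the tubing and signal averaging add a little spreading.

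It is worth recording the following once, if the procedure does not already cover it:

- State the measured offset and the flow rate at which it applies. The mean from several existing co-injections is sufficient.
- Specify that identity is judged after allowing for this offset, using your established retention tolerance.
- Note that the offset should be remeasured after changing the tubing, either flow cell or the flow rate. Halving the flow will roughly double it.

Many chromatography packages accept a detector delay that aligns the traces. Using it is optional, but if you do, enter a fixed, documented value and retain the raw data rather than aligning each run by eye. The widths will still differ slightly.

For the new operator, an annotated example chromatogram kept with the procedure is usually the most useful explanation. Only a change in the established offset, or one peculiar to a single tracer, would call for investigation. The present results support identity, and routine testing can continue.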